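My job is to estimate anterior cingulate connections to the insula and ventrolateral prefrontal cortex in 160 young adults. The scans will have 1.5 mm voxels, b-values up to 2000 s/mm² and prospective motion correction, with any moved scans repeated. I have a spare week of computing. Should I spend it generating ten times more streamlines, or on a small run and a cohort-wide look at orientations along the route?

Head movement is the obvious worry, but the acquisition already deals with it.

I'm more concerned that my signal shares its voxels with something far bigger. Sampling a lopsided distribution more often just reproduces the imbalance more precisely. Here the big anterior–posterior frontal bundles would keep capturing streamlines that ought to go laterally, and I'd report confidently low densities for real pathways.

So I'll take the second option. If lateral routes are rare and front-to-back orientations prevail, I'll register everyone and sample a few hundred shared directions. For each voxel and direction in the crossing white matter, I'll divide the amplitude by its standard deviation over participants, lifting the small but dependable orientations. Then I'll track again without touching the settings. I should see selective insular and ventrolateral gains along tracer-supported paths. I'll report both runs, and won't assume that any benefit carries over to multi-tissue deconvolution.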